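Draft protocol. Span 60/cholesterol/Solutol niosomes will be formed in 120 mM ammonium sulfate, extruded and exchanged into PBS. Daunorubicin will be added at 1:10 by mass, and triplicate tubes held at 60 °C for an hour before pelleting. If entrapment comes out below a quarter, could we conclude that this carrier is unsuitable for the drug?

Comments. The verdict would rest on one fairly severe condition. When a treatment both promotes a process and harms its product, low yield may mean too much treatment. Nuclei from frozen shrimp digestive gland illustrate this: thawing releases them, customary detergent probably attacks them, and the loss can resemble incomplete release.

Here the heat could weaken the loading gradient, making you discard a usable carrier. With the related drug doxorubicin, these niosomes load better at room temperature than at 60 °C, apparently for that reason. Replacing PBS with pH 9 Tris also roughly doubles measured entrapment, partly through uptake that needs no gradient. Daunorubicin may behave similarly, so test before concluding.

1. Divide one batch between PBS and 0.1 M Tris, pH 9.0.
2. Load each at room temperature and 60 °C, sampling at 15, 30 and 60 minutes.
3. Include vesicles with Tris on both sides, and a vesicle-free tube to reveal precipitation.
4. Judge the carrier by its best condition, read against those controls.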